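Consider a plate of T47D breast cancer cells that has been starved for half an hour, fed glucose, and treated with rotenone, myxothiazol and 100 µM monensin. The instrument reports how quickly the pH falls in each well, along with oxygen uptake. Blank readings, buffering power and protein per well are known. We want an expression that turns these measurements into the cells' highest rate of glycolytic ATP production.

Dividing blank-corrected acidification by buffering power gives the proton production rate P. Write it as

P = L + R + U,

where L accompanies glycolytic lactate, R comes from respiratory CO₂, and U covers unidentified acid or measurement error. For glucose at pH 7.4, R is about 0.95 times mitochondrial oxygen consumption, so full inhibition makes it zero. At one ATP per proton and protein mass m, the glucose wells yield

G = (L + U)/m.

The usual reading assumes that U vanishes too. To test this, treat glutamine-only and pyruvate-only wells identically. There L should be zero, leaving the apparent capacity

B = U′/m.

B can be around a sixth of G, though support for that size is limited, so measure and report B/G yourself.

It follows that G − B equals L/m only if the background per unit protein is the same with and without sugar. Because that is unproven, calculate the difference within each experiment as a sensitivity estimate, and evaluate derived indices both ways. Measuring lactate in glucose and glutamine wells over the same interval tests the assumption directly.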